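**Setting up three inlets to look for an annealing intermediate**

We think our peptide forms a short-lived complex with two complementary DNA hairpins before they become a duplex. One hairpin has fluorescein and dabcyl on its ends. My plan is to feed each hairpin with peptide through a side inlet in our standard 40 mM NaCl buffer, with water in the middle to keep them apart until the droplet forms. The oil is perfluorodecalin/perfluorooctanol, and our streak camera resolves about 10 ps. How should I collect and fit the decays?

**Best answer**

Replace the water, and run all three inlets with 25 mM Tris at pH 7.5, **150 mM NaCl** and 0.2 mM MgCl2. Begin with 1 µM labelled hairpin.

Your buffer is already low in salt, and the middle stream would dilute it further. Under those conditions, droplets in your oil can distort the hairpin's decay, which you could mistake for the complex you are seeking. Finding no salt dependence in a cuvette does not rule this out. Higher salt removes the effect, although exactly what happens at the interface is unknown.

Before hunting for anything, collect droplet and cuvette decays of the starting hairpin and the final duplex, both with and without peptide. Combine peptide and DNA only after diluting each, to keep them from aggregating. As a rough guide, accept discrepancies up to 0.03 in fractional amplitudes, 10–20% in hairpin lifetimes and 3% in duplex lifetime. Fitting the formats jointly should bring reduced chi-squared below 1.1.

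Treat 150 mM as provisional, since it is based on one construct and formulation. If necessary, step the salt up in both formats until they converge, and make sure your peptide still binds. If you cannot satisfy both requirements, try a more passivating surfactant and redo the controls. Then verify that equilibrated material gives the same decay near the junction, midway and at the outlet.

Now run the reaction, converting position to time with distance divided by measured speed. Lock the validated references, normalise each amplitude sum to one, and fit F = (1−α)F_start + αF_product with instrument-response convolution. A single F_start assumes that conformers swap much faster than they anneal.

Only if systematic residuals come and go should you move to F = (1−α−β)F_start + β exp(−t/τ) + αF_product, with a global τ. Here α is the product fraction and β the intermediate fraction. Your resolution can reveal a fluorescence lifetime near 50 ps. A bright intermediate could still look like duplex, so take longer stopped-flow traces too.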